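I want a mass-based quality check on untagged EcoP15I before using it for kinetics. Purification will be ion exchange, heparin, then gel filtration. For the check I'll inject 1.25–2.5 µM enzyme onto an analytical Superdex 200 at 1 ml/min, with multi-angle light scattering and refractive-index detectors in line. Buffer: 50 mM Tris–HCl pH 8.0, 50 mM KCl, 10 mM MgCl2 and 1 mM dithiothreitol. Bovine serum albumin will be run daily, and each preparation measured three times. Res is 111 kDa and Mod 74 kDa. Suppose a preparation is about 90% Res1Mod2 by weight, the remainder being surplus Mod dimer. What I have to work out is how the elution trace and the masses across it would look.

Your two species are Res1Mod2 at 259 kDa and Mod2 at 148 kDa, and both lie within the Superdex 200 range. For similar shapes, their radii differ by only about 20%, so incomplete separation is the main limitation. On a 24 ml column, I would expect them roughly 1 ml apart, comparable to a peak width. This will blend the masses in the overlap, but should barely affect the front and apex of the main peak. Your load is about 0.3–0.65 mg/ml, enough for a good mass there, although the minor species will be noisier.

You might also wonder whether dilution could strip Res from a larger assembly, making a 370 kDa Res2Mod2 look smaller. The column will dilute the sample roughly five- to tenfold, leaving a few hundred nanomolar. Appreciable loss would need a dissociation constant near or above that level and dissociation within the run. The preparation you describe has no Res2Mod2 to lose, and a complex that survives three columns is unlikely to fall apart in this mild buffer. Agreement between your 1.25 and 2.5 µM loads would support that. Your kinetics will probably use still lower concentrations, so an assembly that fell apart here would hardly be the relevant one.

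You should therefore see one dominant peak with a nearly flat mass of about 259 kDa, within roughly 5%, across its front and centre. A small trailing shoulder or partly resolved peak will follow, where the mass falls towards 148 kDa, perhaps without reaching it because the main peak tails underneath. Intermediate values there are weight averages of the two species. Mod2 will account for about 10% of the refractive-index area but only about 6% of the scattering area. Integrating everything would give about 248 kDa, so take the complex's mass from the centre of the main peak and estimate surplus Mod from the refractive-index trace.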